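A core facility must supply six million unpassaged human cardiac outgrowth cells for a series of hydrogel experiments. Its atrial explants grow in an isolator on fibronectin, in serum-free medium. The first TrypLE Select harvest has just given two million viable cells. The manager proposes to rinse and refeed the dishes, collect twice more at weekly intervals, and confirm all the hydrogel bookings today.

Question 1. Does this plan justify confirming the bookings?

No. As written, it secures only the two million cells in hand. The harvest has probably removed fibronectin, and no serum is present to supply other attachment proteins. The explants may keep releasing cells that then aggregate or withdraw into the tissue, leaving little to collect.

Question 2. Which change matters most for filling the order?

Staff should reapply fibronectin now and after any harvest that will be followed by another. They should rinse carefully, cover the dish and tissue with 10 µg/mL fibronectin in saline for 30 minutes at 37°C, and switch to complete medium. Adding 10 µg/mL to the new medium is another option. Counting on matrix left by the cells is unsafe.

Question 3. Can the manager then promise six million?

Not yet. The evidence is slight, and recovery may differ between setups. The facility should split tissue from several donors by mass among both options and ordinary refeeding, then base bookings on viable cells per milligram and second-to-first harvest ratios.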